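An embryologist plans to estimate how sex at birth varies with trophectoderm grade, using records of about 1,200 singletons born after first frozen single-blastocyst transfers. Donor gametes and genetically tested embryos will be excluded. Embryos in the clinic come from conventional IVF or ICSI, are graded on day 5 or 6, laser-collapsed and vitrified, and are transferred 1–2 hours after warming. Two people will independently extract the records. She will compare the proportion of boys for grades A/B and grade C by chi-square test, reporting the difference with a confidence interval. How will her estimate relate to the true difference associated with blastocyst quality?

I first want to know what else differs between the grade groups, since nobody randomised them. Grade C embryos may more often be day 6, come from ICSI, or belong to older or heavier women. To distort the comparison, though, a factor must be both unevenly distributed and related to sex. ICSI is the best candidate, as it lowers the proportion of boys by a few percentage points. If I allow a rough five-point effect and a generous 20-point imbalance in its use, I get only one point of bias. Age and body mass index have little relation to sex at birth. Culture day partly reflects the same developmental pace as grade, and a similar calculation again gives me about a point.

Next I wonder whether counting only births matters, because grade C embryos survive less often. A loss affecting both sexes equally cancels within each group. A sex-specific loss would not, but her question concerns sex at birth, so that loss belongs in the answer. It would only trouble a claim about sex at the blastocyst stage.

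I also consider the grading itself. It precedes collapse and warming, which both groups undergo, and the grader cannot know the sex. Disagreement at the B/C boundary would somewhat soften the contrast relative to perfectly measured quality, but it would not invent one, and the recorded grade is what she has set out to study.

I therefore expect her estimate to be close to the true difference by grade, apart from sampling error, probably with more boys after A/B transfers. If roughly 200 births are grade C, the 95% interval will be about eight points either way, far wider than the likely confounding. Her comparison is sound as an association among these births, and adjusting for fertilisation method, day, age and body mass index should move it little.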